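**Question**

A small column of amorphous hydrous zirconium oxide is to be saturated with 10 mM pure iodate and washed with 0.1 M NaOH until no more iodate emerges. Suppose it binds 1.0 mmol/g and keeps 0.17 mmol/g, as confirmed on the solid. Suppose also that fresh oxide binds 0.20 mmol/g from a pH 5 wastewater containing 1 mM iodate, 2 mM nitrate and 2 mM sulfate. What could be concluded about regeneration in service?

**Model answer**

Cutting the wash short cannot explain the residue, because washing continues until release stops.

The difficulty is that retention and service uptake come from different solutions. Combining them assumes that a surface binds in the same way however it is filled. Yet concentration and competition can change which attachments form, and those hardest to break need not form first.

Here the service feed has a tenth of the iodate and introduces sulfate. Carrying over 0.17 mmol/g predicts just 15% recovery, which would condemn the sorbent. Carrying over the proportion predicts 83%. Both are likely to be too low, the first drastically.

The result establishes only that concentrated, competitor-free loading leaves a resistant residue. On this oxide, that residue is neither a fixed amount nor a fixed fraction, and it largely vanishes with feeds like this wastewater. Sulfate probably competes for the irreversible sites, although the lower iodate concentration may also contribute. Nearly complete recovery is the reasonable expectation.

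To confirm it, take the wastewater-loaded oxide, rinse briefly, strip with 0.1 M NaOH, and divide the release by its own uptake. Measure iodine on the solid if there is a shortfall. Repeat over several cycles, rinsing and reconditioning with 0.1 M HCl between them, and report the first separately. To identify the cause, load at both 1 and 10 mM iodate, with and without sulfate, and strip all four identically.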